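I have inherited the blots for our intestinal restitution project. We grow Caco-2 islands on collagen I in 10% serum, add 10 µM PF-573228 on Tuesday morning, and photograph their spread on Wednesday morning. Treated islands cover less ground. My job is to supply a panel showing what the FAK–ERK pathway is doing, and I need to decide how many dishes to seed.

My first guess would be less phospho-ERK, or a flat response if serum compensates. But that leaves out overshoot, which is what I should expect in these conditions. ERK phosphorylation can climb within an hour and approach twice vehicle by Wednesday, despite reduced FAK phosphorylation and spreading. It falls or holds steady in some other labs' systems, so I must establish the direction in our dishes.

That means four dishes per replicate: drug and vehicle at one hour, and the same pair at 24 hours. Wednesday alone would tell me nothing about the initial response. I'll use a pilot to choose the replicate count, bearing in mind that late ERK tends to be noisy.

Each lysate needs FAK-pY397, total FAK, phospho-ERK and total ERK. I'll divide each treated phospho/total ratio by its same-time vehicle ratio and use two-sided tests.

If pY397 drops, a darker ERK band is no reason to discard the drug stock. I would next try several doses and FAK siRNA. Until then, feedback is only a guess, and off-target activity stays on my list.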